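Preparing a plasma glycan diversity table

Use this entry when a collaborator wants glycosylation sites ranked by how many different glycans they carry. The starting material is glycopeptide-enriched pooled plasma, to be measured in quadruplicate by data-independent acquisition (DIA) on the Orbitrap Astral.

1. Avoid counting from FragPipe 22.0's default glyco-N-DIA library, because it omits nearly half of the identified glycopeptides.
2. Acquire m/z 955–1655 at 30% normalized collision energy, using 3 Th windows to limit co-isolation.
3. Search directly in Byonic against plasma proteins, computing up to two precursors per scan from MS1. This approximately doubles the matches.
4. Require a 1% peptide false discovery rate per run and detection in at least two replicates, to limit chance matches.
5. Inspect key hits' peptide-containing glycan fragments and monoisotopic peaks, since peptide filtering leaves glycans unvalidated. Then rank the sites.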